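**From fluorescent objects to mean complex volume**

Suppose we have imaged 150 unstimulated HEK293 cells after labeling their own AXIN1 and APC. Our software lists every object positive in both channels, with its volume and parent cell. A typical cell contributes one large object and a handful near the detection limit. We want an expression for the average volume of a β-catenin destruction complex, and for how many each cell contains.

Double-positive signal arises wherever both proteins concentrate. Here there are two sources: candidate complexes, and aggregates made by the line's adenoviral E1B-55k. This protein captures endogenous AXIN1, APC, DVL2 and tankyrase, typically in one perinuclear mass spanning 1–4 µm.

With n foci of mean volume v and a aggregates of mean volume V, pooling gives:

mean volume = (nv + aV)/(n + a).

Because V greatly exceeds v, aggregates dominate. Their brightness also raises automatic thresholds, pushing detected n toward zero and suggesting one giant complex.

Recovering n and v requires an independent label, since size and position cannot establish identity. We therefore co-stain E1B-55k and threshold against cells lacking it. It forms a shell, so we fill its 3D mask, adding a margin for resolution and registration error. Overlapping objects give a and V. Rethresholding outside gives n and v, for detectable candidates only.

This rule is unbenchmarked, and labs see differing amounts of aggregate, so measure a yourself. It should fall with two independent E1B-55k siRNAs relative to a control. Since arithmetic cannot undo sequestration, confirm your conclusions in an E1B-55k-free line.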